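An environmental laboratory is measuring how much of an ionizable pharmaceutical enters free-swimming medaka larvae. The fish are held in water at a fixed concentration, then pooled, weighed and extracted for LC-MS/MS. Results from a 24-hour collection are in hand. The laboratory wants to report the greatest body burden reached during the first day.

Collect earlier samples before calling the 24-hour value a maximum. The reason follows from the mass balance for tissue concentration C and water concentration W:

dC/dt = aW − bC.

With fixed uptake and elimination constants a and b, initially clean fish follow C = (aW/b)(1 − exp(−bt)), which can only rise. Its ceiling depends on a/b and may lie far below W for a charged compound.

Living fish need not keep either constant fixed. Whenever reduced entry or faster clearance makes bC exceed aW, the burden falls. If a/b drops to a third, so does the level being approached, although the water is unchanged. One late sample cannot reveal that history.

Therefore, sample at 5 and 30 minutes and at 1, 3, 8, 18 and 24 hours, washing consistently and calibrating down to about 0.1% of W. Report the highest observed level with its time, and fit a plateau only if one appears.

Valproate in zebrafish larvae can lose about two thirds of its one-hour level overnight, but findings vary among laboratories. Use the pilot to check whether medaka show any decline.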